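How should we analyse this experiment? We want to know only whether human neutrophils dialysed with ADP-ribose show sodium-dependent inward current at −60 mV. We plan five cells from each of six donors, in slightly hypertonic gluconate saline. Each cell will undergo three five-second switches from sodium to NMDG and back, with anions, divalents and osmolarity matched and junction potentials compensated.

Best answer: The usual objection is that cells from one person aren't independent, but six donors give you real replication.

Your design also leaves a background restrained but potentially active, much as a Sema6a gene trap probably leaves enough function to hide a retinal defect. In neutrophils, dialysis activates anion current despite hypertonicity, and gluconate carries it. Anyone calling the total outward current cationic would need NPPB or perforated patch.

To mislead you, though, that current must follow your switches. With anions, voltage and osmolarity unchanged, it contributes to both conditions, and the flanking sodium readings cancel its slow growth.

Subtract each NMDG reading from the mean of its two sodium neighbours. Average within cells, then within donors, and report the mean and confidence interval of the six donor values. This question needs no anion blocker.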